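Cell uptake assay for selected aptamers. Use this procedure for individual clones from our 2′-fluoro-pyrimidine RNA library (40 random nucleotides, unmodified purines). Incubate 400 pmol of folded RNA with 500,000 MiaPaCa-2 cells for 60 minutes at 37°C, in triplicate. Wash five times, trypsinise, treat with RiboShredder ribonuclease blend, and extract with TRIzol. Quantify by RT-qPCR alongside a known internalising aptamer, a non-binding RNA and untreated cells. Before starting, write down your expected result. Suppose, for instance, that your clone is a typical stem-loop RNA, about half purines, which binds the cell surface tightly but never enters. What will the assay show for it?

Let's start with what a ribonuclease protection step assumes. With ordinary RNA, anything exposed is cut, so whatever survives is taken to be inside the cell. Our RNA lacks the 2′-hydroxyl at every pyrimidine, and RNase A needs exactly that group to cut after C and U. With RNase A alone, we could well mistake a resistant surface binder for an internalised one.

However, we are using a broad-specificity blend, and about half our residues are normal purines. Activities of the RNase T1 or RNase I type can cut at these. A typical stem-loop has unpaired purines in its loop, bulges and flanks, and we need only one cut within the amplified region to lose the qPCR signal. To escape, the clone would have to bury essentially all of those sites. An unusually compact fold might manage that, but we have no reason to expect it here.

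Could the bound target shield it instead? It might cover the binding loop, but it is unlikely to cover the whole template, including the primer regions. We also trypsinise first, which removes or damages many surface proteins and releases their bound RNA. Tight binding will carry the clone through five washes, but a false positive requires a substantial fraction to survive both enzymes as well. Since qPCR is sensitive and we add 400 pmol, we should expect a detectable trace, which makes the non-binding RNA our meaningful baseline.

So we write down that the clone will score as not internalised. Its signal should be at or near that of the non-binding RNA and well below the known internaliser, although probably above untreated cells. If a clone does score positive, digesting it without cells under the same conditions is a simple check for unusual resistance.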